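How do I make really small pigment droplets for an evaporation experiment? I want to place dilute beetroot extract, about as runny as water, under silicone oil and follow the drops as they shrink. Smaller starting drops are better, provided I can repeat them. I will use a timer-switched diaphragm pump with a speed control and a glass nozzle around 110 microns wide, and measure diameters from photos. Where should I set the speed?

Set it to maximum and keep the pulse brief. With watery liquid and that nozzle size, expect about 25 nL at 10 ms or less. Slowing the pump lowers the pressure, so stable ejection takes longer pulses and the minimum roughly doubles.

Start at 10 ms and find the shortest duration that gives consistent, unbroken spheres, calculating V = πd³/6 from your photos. The figures come from one pump design, so repeat at a lower speed with your extract and nozzle. If full speed gives the smaller stable drop, use it with that shortest pulse.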